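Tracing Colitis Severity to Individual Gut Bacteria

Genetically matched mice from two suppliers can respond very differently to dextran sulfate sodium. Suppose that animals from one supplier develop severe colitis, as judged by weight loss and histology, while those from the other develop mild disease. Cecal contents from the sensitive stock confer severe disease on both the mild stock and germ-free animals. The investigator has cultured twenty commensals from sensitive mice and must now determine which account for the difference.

The screen belongs in the sensitive stock. A recipient that responds to a complete microbiota may still lack the partners a single organism requires, so mild-stock and germ-free animals can both yield false negatives.

First abolish sensitivity with an antibiotic that leaves some residents intact, verifying that it stays absent throughout the assay. After withdrawal, administer isolates individually and induce colitis. Saline-dosed mice of the same stock provide both references: antibiotic-only animals set the baseline, and untreated animals show full severity. A hit shifts disease from the former toward the latter. Because the design has little validation across traits, confirm that pooled isolates restore sensitivity.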